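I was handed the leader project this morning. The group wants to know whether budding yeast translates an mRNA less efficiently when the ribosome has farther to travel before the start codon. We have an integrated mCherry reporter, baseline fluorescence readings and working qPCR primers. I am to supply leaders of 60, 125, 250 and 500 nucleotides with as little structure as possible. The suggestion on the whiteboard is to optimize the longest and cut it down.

What else would change as I cut? An optimizer that avoids base pairs skews composition, and can fill the sequence with short C-rich motifs that repress initiation. My longest leader would carry the most, and I would blame distance for their effect. Cutting from the cap end could alter recruitment too. Together these could inflate the apparent cost severalfold. Their separate contributions are unresolved, so I will control both.

First, I will freeze the start codon context and the first 45 nucleotides, about what the initiation complex covers. Extra length goes between them.

Next comes the essential constraint: I will ban known repressive motifs and upstream start codons throughout, including fixed ends and junctions. If I cannot get a motif list, I will ban adjacent cytosines. That shortcut is untested, but removes both suspects.

Only then will I evolve the 500-mer through mutation and selection, penalizing pairing and rewarding varied short subsequences. Pairing probabilities must come from a partition function over the entire mRNA, including mCherry and the 3ʹ UTR. Once the leader is almost wholly unpaired, I will shorten it and recheck each version.

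I need a table of composition and motif counts by length. Expected count is about length times the product of the motif's base frequencies, so even composition is no protection. A-rich tracts go in too, since their mild boost could hide a cost.

I will design a second 250-mer independently, aiming for identity like that between shuffled copies, possibly above 50%. Matching expression would argue against quirks, though not against shared design biases. Another control gets a 20-base-pair hairpin far from the cap, which should cut output tenfold or more if initiation requires scanning.

Finally, I will map transcript starts and divide fluorescence by mRNA. I expect to lose about half, a loose guide resting on one reporter. A much larger drop, plateau or rebound means searching the added segments and redesigning suspects at the same length. A shallow curve would suggest scanning is not limiting, without telling me whether it is diffusive or motor-driven.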